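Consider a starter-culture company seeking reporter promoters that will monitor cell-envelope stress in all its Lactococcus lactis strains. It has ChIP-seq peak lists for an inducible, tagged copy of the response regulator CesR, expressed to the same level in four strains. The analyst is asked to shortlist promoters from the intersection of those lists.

Such lists arise from binding that can depend on phosphorylation, which may differ about fivefold at equal protein levels. Strains at either extreme can lose sites, so the intersection may discard useful promoters.

Before shortlisting, profile every strain at low and fourfold higher induction, measuring phosphorylation on Phos-tag gels. Retain promoters passing common thresholds in each strain at either dose, remembering that high induction shows only where binding is possible. Judge each site's enrichment against phosphorylation, treating non-promoter peaks separately and disregarding peak totals. Findings vary between laboratories, so verify candidates against mutant transcriptomes.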